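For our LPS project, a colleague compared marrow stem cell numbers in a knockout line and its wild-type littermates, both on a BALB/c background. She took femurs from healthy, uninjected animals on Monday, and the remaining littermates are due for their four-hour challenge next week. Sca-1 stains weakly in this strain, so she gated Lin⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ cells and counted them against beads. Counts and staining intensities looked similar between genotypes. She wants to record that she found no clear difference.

Her approach is appropriate, and so is her reading of it.

Replacing Sca-1 with CD201 goes wrong when marrow is collected soon after an inflammatory stimulus. Within four hours of LPS, stem cells turn CD201 down, and a gate that depends on it reports a loss even when conventionally gated numbers are steady. Monday's femurs came from healthy animals that had received nothing, so that cause is absent. Weak Sca-1 expression in BALB/c mice is also a good reason to choose CD201 for resting marrow.

She can finish the analysis in the ordinary way:

1. Check compensation and acquisition stability, then exclude debris, doublets and dead cells.
2. Select lineage-negative, c-Kit⁺ cells, and place the CD201 boundary using a fluorescence-minus-one tube.
3. Take the CD201⁺ cells through the CD48⁻ CD150⁺ gate, keeping the boundaries the same for both genotypes.
4. Obtain cells per femur from (gated events ÷ bead events) × beads added ÷ fraction of the femur's marrow stained.
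5. Plot one value per mouse, and report the difference between genotypes with its confidence interval. The interval shows how large a difference could have gone undetected.
6. State the gate, and call the result a phenotypic count, since she did not test engraftment.

These samples need no restaining or alternative gate. She can record that she detected no clear difference in baseline stem cell numbers.

Next week's challenge is a separate measurement. CD201 cannot be assumed stable there, and the limited evidence for the conventional Sca-1 gate comes from C57BL/6 mice, so that experiment will need its own pilot time course. Monday's result stands as it is.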